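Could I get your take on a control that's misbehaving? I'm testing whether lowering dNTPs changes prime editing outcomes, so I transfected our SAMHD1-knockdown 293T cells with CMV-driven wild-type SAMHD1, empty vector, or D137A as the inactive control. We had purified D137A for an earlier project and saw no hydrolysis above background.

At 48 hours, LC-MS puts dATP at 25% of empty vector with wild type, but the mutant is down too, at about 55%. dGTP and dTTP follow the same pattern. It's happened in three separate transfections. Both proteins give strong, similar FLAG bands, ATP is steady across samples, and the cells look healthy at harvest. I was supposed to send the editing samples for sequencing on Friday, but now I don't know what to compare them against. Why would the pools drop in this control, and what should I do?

My best bet is that D137A isn't fully inactive in your cells. It disrupts the allosteric GTP site but leaves the catalytic site intact, so it can look dead as a purified protein yet give pools between empty vector and wild type when overexpressed. This may not hold in every system, so confirm it with the test below. I'd consider these causes, in order:

1. D137A is being activated in cells. The mechanism is uncertain. High expression and cellular GTP may permit some assembly, or it may form active mixed tetramers with wild type left after knockdown. Replace it with the active-site mutant H206A/D207A or D207N, since none of these would repair a broken catalytic site. Testing D137A in a full knockout would show whether it needs endogenous protein.

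2. The prep contains some wild-type plasmid. This would repeat across transfections from one tube and look identical on a FLAG blot. Sequence that tube, look for mixed reads at codon 137, and reprep from a single colony.

3. Overexpression is reducing the S-phase fraction. Steady ATP and healthy morphology don't exclude this. Check with a 30-minute EdU pulse, and use less plasmid or a weaker promoter if it has shifted.

The quickest test is one transfection with empty vector, wild type, fresh D137A and H206A/D207A, at your usual dose and one-fifth of it, keeping total DNA constant. Measure dNTPs and EdU, and blot to confirm matched expression. If D137A still lowers pools while H206A/D207A doesn't, residual activity is likely. If fresh DNA cures it, blame the prep. If both mutants lower pools and EdU labeling, suspect expression burden and move to inducible expression if the lower dose doesn't help.

I'd still send the samples on Friday, provided the plasmid sequence is clean. Use wild type versus empty vector as the primary comparison, and report D137A as an intermediate-dNTP condition. Plot editing against measured pools for each transfection. A trend across 100%, 55% and 25% would support your hypothesis, but wouldn't exclude other effects of SAMHD1 protein.

For that, add the editing reagents to the test transfection and bank genomic DNA, so the new control has its own matched comparators. Check editor expression too, since a cotransfected CMV construct can reduce it.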